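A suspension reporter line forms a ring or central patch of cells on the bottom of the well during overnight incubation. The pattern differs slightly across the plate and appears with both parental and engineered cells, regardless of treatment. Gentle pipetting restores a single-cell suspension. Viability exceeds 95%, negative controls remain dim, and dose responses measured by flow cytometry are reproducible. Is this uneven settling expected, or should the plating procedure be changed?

This settling is expected, and with high viability, dim controls and reproducible dose responses, there is no reason to change the procedure.

Suspension cells sink and are moved around by small currents as the medium warms and evaporates. Round-bottom wells collect them into a central button, while in flat wells, swirling, convection and incubator vibration can produce patches or rings. These forces vary a little across a plate, so the pattern does too. Seeing it in both lines regardless of treatment, with easy dispersal, fits passive settling.

Before flow cytometry, simply resuspend each well consistently, for example with five to ten gentle strokes of a multichannel pipette. Cells also settle while waiting for acquisition, so use the sampler's mixing function or remix every few rows to keep event counts steady.

Distribution matters more if you later move to imaging or a plate-bound stimulus, where piled-up cells have unequal contact with the surface. In that case:

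1. Use flat-bottom plates with a consistent volume, usually 100–200 µl per well in a 96-well plate, and mix the cell reservoir regularly while dispensing.

2. Avoid swirling the plate, which draws cells towards the centre.

3. Leave it on a level bench for 15–20 minutes before incubation, so the cells settle before warming sets up currents.

4. Incubate it unstacked on a level shelf, with PBS in the outer wells to limit evaporation.

For the current assay, revisit plating only if responses start to track well position, clumps resist pipetting or viability falls. Otherwise, carry on as you are.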